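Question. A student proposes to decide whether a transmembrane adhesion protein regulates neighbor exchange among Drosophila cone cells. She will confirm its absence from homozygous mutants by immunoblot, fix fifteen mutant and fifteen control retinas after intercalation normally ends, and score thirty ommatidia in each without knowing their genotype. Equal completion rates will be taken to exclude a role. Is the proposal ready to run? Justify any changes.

Model answer. The proposal compares two tissues that are each genetically uniform, although the process may be governed by contrasts between adjacent cells. When contacts vie with one another, an across-the-board reduction in adhesion need not favor any of them. A protein can thus be capable of deciding the outcome while its total absence goes unnoticed.

Here the anterior–posterior contact must yield to the polar–equatorial one, inside a collar of two primary pigment cells. In the homozygote, all six lack the protein. For roughest, this condition permits normal intercalation although the same allele causes frequent failure in some mosaic arrangements, probably by unbalancing adhesion. The student therefore risks a false negative, which neither the blot nor blind scoring prevents.

She should test loss from particular cells before excluding a role. Using the same allele, she should induce small, marked FLP/FRT clones and record the genotype at all six positions. Clusters should be grouped according to whether the separating, joining or surrounding pair is affected, and whether in one member or both. Within each group, she should report the fraction that keep the old junction, stall at a vertex or sort abnormally, comparing it with internal wild-type clusters and with homozygotes. An excess would show that an imposed imbalance disrupts exchange, without proving that a natural one drives it.

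If she omits the mosaics and finds equal rates, she should report that intercalation completes when every cell lacks the protein, and that a role through differences between neighbors remains untested.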